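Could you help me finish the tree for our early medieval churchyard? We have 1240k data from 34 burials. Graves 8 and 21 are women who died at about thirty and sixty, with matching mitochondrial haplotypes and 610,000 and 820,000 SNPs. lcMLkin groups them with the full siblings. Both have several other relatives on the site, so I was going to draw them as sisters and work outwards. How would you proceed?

Test that link before building on it. Even with coverage like yours, lcMLkin can exaggerate the unshared fraction, k0, until mother and daughter cluster as sisters. Its error rate is uncertain, so give your other first-degree pairs the same treatment.

First, run GLIMPSE on each woman individually, followed by ancIBD. Graph segment number against total length, keeping segments beyond 12 cM. Sisters share around three quarters of their autosomes. Mother and daughter share virtually everything, in fewer, longer blocks.

Second, trace their pseudo-haploid mismatch rate along each chromosome, relative to your unrelated average, b. Expand 1 Mb windows until sqrt(p(1−p)/n), with rate p over n SNPs, is comfortably under 0.25b. Sisters switch between long plateaus at 0.5b, 0.75b and b. Mother and daughter remain around 0.75b. Use secure pairs with comparable coverage as references.

Trust matching answers over the cluster, and otherwise write "first degree, unresolved". If they are mother and daughter, either could be the mother, whatever their ages. Look for the father's kin, related only to the daughter, after checking runs of homozygosity for inbreeding.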